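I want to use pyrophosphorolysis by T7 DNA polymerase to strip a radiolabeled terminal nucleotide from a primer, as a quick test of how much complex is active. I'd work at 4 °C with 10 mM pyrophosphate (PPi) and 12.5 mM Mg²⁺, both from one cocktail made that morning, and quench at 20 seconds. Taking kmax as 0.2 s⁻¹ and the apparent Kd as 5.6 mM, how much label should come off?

Best answer: Your cocktail holds more solute than can stay dissolved, and it has hours to stand. Such mixtures often remain clear briefly, because solid takes time to form, but an aged one delivers only what equilibrium allows.

With magnesium, PPi stays dissolved to roughly 5 mM. Your constants predict about 90% release from active complexes, but the cocktail will have precipitated, so expect less. You would then count good enzyme as dead.

You can still use 10 mM, since fresh Mg-PPi takes about 30 seconds to precipitate. Put the PPi with the magnesium-free enzyme–DNA complex, and start with Mg²⁺ plus about 20 µM of the same dNTP, unlabeled, to block label reincorporation and further shortening. Time the turbidity in your buffer to confirm that 20 seconds is safe. Then expect a half-life near 5.4 seconds and your 90% release. Don't mark that prediction down for calculated metal occupancy: rates here stay hyperbolic up to 12 mM PPi, probably because nucleotide release is much slower than the metal-dependent chemistry.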